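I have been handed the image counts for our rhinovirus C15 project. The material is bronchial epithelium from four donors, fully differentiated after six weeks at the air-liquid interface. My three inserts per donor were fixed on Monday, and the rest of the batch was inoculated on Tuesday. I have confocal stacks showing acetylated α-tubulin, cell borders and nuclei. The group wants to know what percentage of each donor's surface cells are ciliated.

My first thought is to count apical tufts. When would that mislead me? By 12 hours after rhinovirus C infection, ciliated cells can lose their apical tubulin while keeping the transcription factor FOXJ1, so a tuft count calls them non-ciliated. For infected inserts, I would assign identity by FOXJ1 and record cilia separately. That evidence is limited and other labs' results are mixed, so I would also check whether FOXJ1-positive cells lacked tufts more often when infected than in mock cultures.

But my inserts were fixed the day before the virus went on. Infection cannot have altered their tubulin, and after six weeks I expect few cells to be still waiting to grow cilia. Tufts will do, and I need no extra stain.

I will pick fields at random, outline the surface cells by their borders, and mark each one that carries a clear apical tuft. Then I will divide tufted cells by all surface cells counted, average the three inserts, and report one percentage per donor.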